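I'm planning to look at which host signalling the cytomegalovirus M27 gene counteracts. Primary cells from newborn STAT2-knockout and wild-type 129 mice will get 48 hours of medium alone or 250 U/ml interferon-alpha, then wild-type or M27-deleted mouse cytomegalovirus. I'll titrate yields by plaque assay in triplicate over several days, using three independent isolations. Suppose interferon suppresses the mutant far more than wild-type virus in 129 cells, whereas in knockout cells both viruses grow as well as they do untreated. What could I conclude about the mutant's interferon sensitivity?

I first ask what differs between these cells besides STAT2. Baseline permissiveness could differ, but each virus is compared with its own untreated yield in the same cells, so that largely cancels, as does any general growth defect of the mutant. Could the knockout cells simply reach a yield ceiling that hides inhibition? That might fool me at a single late harvest, but over several days I would expect to see a delay in growth.

One difference would not cancel. STAT2 helps sustain the low constitutive interferon signalling that maintains STAT1 expression, so the knockout cells may also have less STAT1. Could that shortage be the real reason the mutant escapes? To overturn a direct role for STAT2, the antiviral effect would have to run through STAT1 independently of STAT2, and the remaining STAT1 would have to be too scarce to give any protection after 48 hours at 250 U/ml. I find reduced STAT1 quite plausible, but that combination unlikely. Interferon-alpha establishes its antiviral state mainly through ISGF3, the complex of STAT1, STAT2 and IRF9, which cannot form in these cells however much STAT1 they contain. Complete loss of protection is just what I would expect from missing STAT2. The STAT1 level would matter much more if I were testing interferon-gamma, which signals through STAT1 homodimers.

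So I would conclude that deleting M27 makes the virus hypersensitive to interferon-alpha, and that this sensitivity depends on host STAT2. That supports M27 counteracting STAT2-dependent type I interferon signalling or its antiviral effects, a function that becomes dispensable for resisting interferon-alpha when STAT2 is absent. I would report the treated-to-untreated yield ratio for each virus in each genotype over time. Whether M27 acts on STAT2 itself or on another part of that pathway is a separate question, which I would start on by measuring STAT2 abundance and phosphorylation in infected cells.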